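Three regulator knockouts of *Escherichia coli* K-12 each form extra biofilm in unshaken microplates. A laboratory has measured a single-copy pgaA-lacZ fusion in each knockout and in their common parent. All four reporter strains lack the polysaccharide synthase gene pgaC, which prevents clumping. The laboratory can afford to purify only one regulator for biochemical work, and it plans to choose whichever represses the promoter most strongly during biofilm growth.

**1. Can the existing fold changes settle the choice?**

They cannot. Each combines the regulator's effect with any interaction between its loss and the pgaC deletion. A common background does not remove those interactions, and they may differ among regulators, so even the ranking could be wrong.

**2. Which measurements should determine the ranking?**

Put the reporter into the parent and all three knockouts with their matrix genes intact. Grow them beside the existing strains under the microplate conditions that gave extra biofilm. Disperse attached and floating cells together, normalise to that suspension's OD600, and check total protein if clumps persist. Rank the intact knockout-to-parent ratios, considering their confidence intervals and absolute differences. A ratio near one indicates no substantial repression.

**3. What are the pgaC-deficient strains still good for?**

They test for genetic interaction. For each regulator, fit a two-way ANOVA to log activity. An interaction tightly bounded near zero validates the convenient background for that comparison. The distortion has only narrow support, from another species, so it may prove absent here.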